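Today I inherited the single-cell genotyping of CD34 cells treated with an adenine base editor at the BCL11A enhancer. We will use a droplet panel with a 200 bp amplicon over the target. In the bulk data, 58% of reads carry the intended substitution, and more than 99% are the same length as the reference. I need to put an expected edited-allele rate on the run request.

Each cell's genotype comes from products amplified in a droplet and then filtered by read support. Deletions above about 40 bp can get lost along the way when the amplicon is short, and if they were common here I would leave them out of my forecast. But virtually all our reads are full length. A substituted allele gives the same 200 bp product as an unedited one, so there is nothing to discount. I will enter 58%, size the run on that figure and apply the standard quality checks.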